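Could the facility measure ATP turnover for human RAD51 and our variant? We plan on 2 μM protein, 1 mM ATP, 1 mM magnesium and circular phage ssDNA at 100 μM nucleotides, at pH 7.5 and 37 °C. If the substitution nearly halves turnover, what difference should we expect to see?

We can, but your recipe supplies an activator at one very high level. Processes driven that hard are sometimes past their best. Water-attracting implant coatings are an example: a thin one can prevent scarring while a thick one worsens it, probably through roughness.

Your activator is DNA, at 50 nucleotides per protomer, and you might see almost no difference. Wild-type RAD51 slows once DNA exceeds an optimum, for reasons still unsettled. Variants needn't slow in proportion, so a nearly twofold defect can disappear.

We suggest comparing at 6 μM nucleotides, or three per protomer, within a titration of each protein from zero to 60 μM. If the variant peaks lower at the same dose, weak binding is an unlikely explanation. If it needs more DNA to peak, we would recheck its concentration and test binding directly.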